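A receptor inside a muscle cell cannot meet a signal arriving from outside. Losing a matrix protein can leave fewer receptors at the surface, with stronger activation per receptor there. Measure activation across the entire cell, and these two changes nearly offset each other.

A small hole in a mouse skull heals mostly from the inner surface. A gene deletion reaching only the outer surface and cut edge can reduce growth there, yet scarcely alter a scan of total bone. Both measurements lose an effect by merging things that respond differently.

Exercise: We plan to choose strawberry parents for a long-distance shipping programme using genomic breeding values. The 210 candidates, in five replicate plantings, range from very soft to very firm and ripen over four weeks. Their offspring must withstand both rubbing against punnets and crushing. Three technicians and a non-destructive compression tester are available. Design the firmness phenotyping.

Solution: The goal involves two tissues, and any single reading risks letting one obscure the other. Stronger skin over softer flesh could offset like the receptor changes, while better skin over unchanged flesh could be swamped like the outer bone. Good parents would then appear ordinary.

Whether compression really fails this way is untested, and the analogies cannot tell us that fingers will do better. That is a particular finding, so far narrowly supported: separate hand scores can capture much more genetic signal in strawberry.

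Train the technicians together to rate skin by thumb rub and flesh by gentle squeeze, each from one to nine. Use three ripe primary or secondary berries per plot on picking day, taking compression readings first. Model each score with genotype fixed and date and assessor random. Select parents on both traits unless the tester equals their heritability and held-out prediction in these candidates.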